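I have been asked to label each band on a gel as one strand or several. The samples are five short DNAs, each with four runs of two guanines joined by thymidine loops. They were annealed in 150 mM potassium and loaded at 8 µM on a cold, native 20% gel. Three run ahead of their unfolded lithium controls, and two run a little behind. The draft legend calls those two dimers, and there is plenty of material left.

Can I defend "dimer"? Loop topology alone can put a two-tetrad monomer behind its unfolded strand, among the multimers. The anticlockwise chair does this, although few examples have been assigned. The lithium control also runs slightly fast, which exaggerates the lag. I need other evidence.

After two weeks of cold equilibration, I will record imino proton NMR spectra. Eight peaks with several above 12.0 ppm would indicate a two-tetrad monomer, while signals mostly below 11.7 ppm would indicate multimers. Counting is insufficient, since symmetric dimers also give eight. Next I will transfer the samples into D2O, where such monomers lose every imino signal immediately and multimers keep some overnight.

NMR at 400 µM could show multimers that barely exist at 8 µM. I will therefore dilute DNA and potassium tenfold, separately, and look for monomer peaks gaining relative intensity. I will also heat and cool near 8 µM, at 0.2°C per minute, reading 295 nm. Hysteresis points to multimers, while its absence only supports a monomer.

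Until then, both bands stay unassigned.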